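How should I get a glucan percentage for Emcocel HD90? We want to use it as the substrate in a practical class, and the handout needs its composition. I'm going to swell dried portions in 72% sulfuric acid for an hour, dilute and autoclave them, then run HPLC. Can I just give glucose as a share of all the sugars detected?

No, because that share hides undissolved material. An hour's swell leaves Emcocel residue and underestimates glucan, though this is known from only one batch. Check yours beside Avicel PH-101: centrifuge, look for pellets, and compare recovered polymer (hexose masses × 0.90 plus pentose masses × 0.88) with dry mass. If yours resists, ball-mill it and also swell for four hours at room temperature. Expect considerably more glucose, with roughly 6–7% of the mass still missing. Use that treatment if glucose rises and the other sugars hold, and state the shortfall on your handout.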